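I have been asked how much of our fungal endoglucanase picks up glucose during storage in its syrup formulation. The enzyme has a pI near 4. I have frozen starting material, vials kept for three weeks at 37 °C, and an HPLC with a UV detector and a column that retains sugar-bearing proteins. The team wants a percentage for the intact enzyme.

The boronate loading buffer needs my attention first. With a protein this acidic, the customary 250 mM ammonium acetate and magnesium can make unglycated molecules stick, inflating my answer. I'll start with 100 mM ammonium acetate alone at pH 8.6, then lower the salt against the frozen control as far as repeatability allows. I'll elute with 400 mM sorbitol added, since less may leave protein behind. These settings rest on one enzyme, so I'll check both fractions by intact mass to see that most glycated protein is captured and little else.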